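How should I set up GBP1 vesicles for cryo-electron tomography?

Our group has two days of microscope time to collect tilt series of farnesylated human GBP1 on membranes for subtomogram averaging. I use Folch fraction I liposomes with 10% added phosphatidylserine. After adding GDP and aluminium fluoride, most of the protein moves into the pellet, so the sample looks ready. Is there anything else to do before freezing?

Switch your liposomes to brain polar lipid extract. With Folch, you are likely to collect two days of free GBP1 discs and stacks lying beside nearly naked membranes. The protein tucks its farnesyl tails into its own polymers, and making Folch more anionic with phosphatidylserine or PI(4,5)P2 does not draw it onto the bilayer. Those polymers sediment unaided, which could explain your entire pellet. If you must keep Folch, include 25% cholesterol and use polar extract as your positive control.

Then work through the following.

1. Extrude to 100 nm and mix 0.5 mg/ml lipid with 10 µM GBP1 in a magnesium buffer. Give it 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. Do not count on GTP for a lasting coat.

2. Test membrane contact by FRET. Use protein carrying Alexa Fluor 488 near its C-terminus and vesicles containing 0.5% rhodamine-PE. Illuminate at 495 nm, remove the contribution from directly excited acceptor, and compare I590/(I590 + I520) before and after activation. You want a clear increase. A flat ratio with a large pellet points to free polymers.

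3. Find the protein concentration at which FRET stops increasing. It is around 10 µM for polar extract at this lipid concentration, but each composition needs its own titration.

4. Screen a tenfold dilution in negative stain next to a reaction without liposomes, looking between the vesicles too. Polymers are wheels about 59 nm across with dense hubs, or short tubes banded every 8 nm or so. Your target is a layer about 28 nm thick wrapping the vesicle. Those are cryo-EM sizes, so allow some leeway in stain.

Freeze once the images and fluorescence agree. The evidence on lipid choice is narrow and experience differs among groups, so do this screen on the very batch you will use.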